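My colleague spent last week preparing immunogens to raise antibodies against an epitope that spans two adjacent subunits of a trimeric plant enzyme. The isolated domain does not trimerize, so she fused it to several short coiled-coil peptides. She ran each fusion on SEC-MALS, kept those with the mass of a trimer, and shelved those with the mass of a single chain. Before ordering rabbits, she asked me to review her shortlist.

Her selection is sound. Shelving apparent monomers would be risky if she simply wanted more antibody against sites present on each chain, since such fusions can be strong immunogens despite showing no assembly. Her epitope, though, exists only where two subunits meet. A lone chain cannot display it, however much antibody that chain elicits, so evidence of a stable trimer is a proper entry requirement. I told her to proceed with the trimeric fusions, make the routine check of native folding, and test the resulting sera against the intact enzyme.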